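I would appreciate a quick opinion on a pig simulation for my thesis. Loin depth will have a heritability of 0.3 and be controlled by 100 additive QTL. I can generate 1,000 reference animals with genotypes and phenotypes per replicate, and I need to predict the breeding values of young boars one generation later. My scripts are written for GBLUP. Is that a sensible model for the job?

The number of QTL largely determines which predictor wins in simulated pig populations. At around 50, a tuned random forest outperforms GBLUP, especially with few records, but that edge has disappeared by 100, which is what you are simulating. Residual neural networks can beat GBLUP at 100 QTL, but they need roughly 10,000 reference animals, ten times your number.

Your scripts therefore suit the job. Build the genomic relationship matrix across the reference animals and young boars, fit GBLUP in each replicate, and rank the boars on its predictions.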